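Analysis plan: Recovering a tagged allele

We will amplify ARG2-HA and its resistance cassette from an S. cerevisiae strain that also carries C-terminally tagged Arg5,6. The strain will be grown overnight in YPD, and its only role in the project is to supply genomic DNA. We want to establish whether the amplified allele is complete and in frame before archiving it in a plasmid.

Acceptance will rest on the DNA sequence. C-terminal tags on Arg2 and Arg5,6 can together make yeast require arginine, depending on genotype, even when each is tolerated alone. That matters when the double-tagged cells are meant to represent normal physiology. Here they only provide a template, and YPD supplies arginine, so such a requirement would not affect the product. No growth comparison is needed.

We will amplify with a proofreading polymerase, confirm the product's size, clone it and sequence the entire insert. A clone with the expected coding region, tag junction and cassette will be archived.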